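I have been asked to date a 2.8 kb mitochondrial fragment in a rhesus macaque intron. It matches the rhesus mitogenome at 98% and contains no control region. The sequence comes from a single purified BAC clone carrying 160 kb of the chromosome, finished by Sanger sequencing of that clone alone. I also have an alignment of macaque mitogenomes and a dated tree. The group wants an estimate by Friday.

I can date this sequence as it stands. High identity can mislead when whole-genome assembly or polishing replaces an old insert's bases with those from plentiful mitochondrial reads. These reads all came from one nuclear clone, so no such pool existed, and I need no other assemblies to vouch for the bases.

I will reconstruct the ancestral macaque mitogenome, take the sites where modern rhesus differs from it, and find the fraction f at which my fragment matches rhesus. Multiplying the ancestor's age by (1 − f) gives my estimate, which I will send with a range.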